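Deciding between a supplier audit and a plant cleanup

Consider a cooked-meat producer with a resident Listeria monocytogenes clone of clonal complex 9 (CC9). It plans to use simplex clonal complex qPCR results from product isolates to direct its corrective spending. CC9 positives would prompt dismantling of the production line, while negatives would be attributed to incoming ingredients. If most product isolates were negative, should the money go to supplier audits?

Negative results cannot justify that choice. A resident CC9 clone can include members lacking the target gene, lmo1118, and these test negative, making in-house contamination look imported. Weak signals can also assign isolates to the wrong complex. Accept only clear positives, beginning with Ct < 18 for 5–15 ng DNA per reaction, and test for CC9 followed by the site's other complexes. Confirm the species of unassigned isolates and sequence them. Allocate the money after comparing their genomes with the resident clone, counting every match toward dismantling the line.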